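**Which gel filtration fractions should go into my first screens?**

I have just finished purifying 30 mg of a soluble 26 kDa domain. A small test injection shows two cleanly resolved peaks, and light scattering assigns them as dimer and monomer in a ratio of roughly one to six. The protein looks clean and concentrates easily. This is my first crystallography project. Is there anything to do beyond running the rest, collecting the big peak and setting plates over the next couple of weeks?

**Best answer:** Yes. Today's trace may badly understate how much dimer you can get, since a small peak can become the larger one after a few days in the cold. Also, a separated pool can drift back into a mixture. If only one form crystallizes, taking just the big peak or using it for two weeks could cost you the hit.

1. Put 10 to 15 mg aside at 4 °C. Keep it at several mg/mL, as dilute protein tends toward monomer.
2. Run the rest now. Collect each peak separately, leave out the overlap and set trays at once. Flash-freeze leftovers in small aliquots.
3. Analyse the stored portion every day for at least three days, using the same concentration and injection volume. Calculate dimer fraction = dimer area/(dimer area + monomer area). One night may reveal little of the eventual change.
4. Watch for damage. End the incubation early if the void peak grows or total recovery falls, and run reducing and nonreducing gels to look for clipping and disulfide links.
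5. Once the fraction stops rising, prepare your plates and then fractionate the stored portion. **Concentrate and screen straight off the column**, giving both species the same screens, mg/mL and temperature.
6. Reinject a little of each pool one and three days later. If they regenerate each other, keep them apart and use only newly separated or promptly frozen protein from then on. Confirm on the column that a thawed aliquot is still the species you froze.
7. Write the species and time since elution on every tray, and keep trays for months. If a hit stops repeating, try fresh protein before altering the condition.

Drop the ageing step if your ratio never moves. This advice rests on qualitative experience with one protein, and yours could exchange at another rate or crystallize as the monomer. The daily injections and paired screens will tell you.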